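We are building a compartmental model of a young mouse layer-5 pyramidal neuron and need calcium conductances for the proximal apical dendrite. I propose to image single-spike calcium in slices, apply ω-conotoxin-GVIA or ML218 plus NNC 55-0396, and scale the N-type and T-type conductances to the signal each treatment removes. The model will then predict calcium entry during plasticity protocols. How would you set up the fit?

Establish what each target measures before fitting it. Here conotoxin removes BK activation, widening the spike and increasing calcium, so your rule would demand a negative conductance. The T-type mixture takes away about a third of the calcium but reduces spike height too. How much of that loss is T-type influx remains open.

1. Record the spike at the imaging site before and after each treatment, including vehicle, and compare height and width. Use your own cells, because laboratories report different effects in different settings.
2. Accept fractional calcium loss as an approximate share only for selective block with a stable waveform.
3. For N-type, apply 1 μM iberiotoxin locally, add 1 μM conotoxin, and measure the fall from iberiotoxin alone. This reflects a broadened spike, so simulate it with BK switched off.
4. Treat the remaining results as drug-sensitive fractions, keeping each with its voltage traces.

Fit N-type to the iberiotoxin comparison, and run your plasticity predictions across a range of T-type conductances.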